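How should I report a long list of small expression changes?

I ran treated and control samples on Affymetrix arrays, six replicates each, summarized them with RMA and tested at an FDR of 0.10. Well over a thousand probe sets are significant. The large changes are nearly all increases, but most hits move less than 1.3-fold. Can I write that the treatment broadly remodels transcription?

Not yet. RMA can leave intensity-dependent skew, especially when regulation runs mostly one way. Unchanged genes with low variance then test significant, and they could be most of your list.

Plot the difference between group log2 means against their average, with a lowess curve. If the bulk tilts or bends away from zero, apply global rank-invariant set normalization:

1. Remove control probe sets, leaving N rows of log2 values.
2. Rank within arrays and discard the (N − 5000)/4 rows with the highest rank variance across all arrays. Do four rounds, re-ranking each time, to leave 5,000.
3. Calculate every probe set's reference r, its mean after trimming 25% from each end.
4. For each array's values x, fit a lowess curve f (span 0.25) to x − r against A = (x + r)/2. Use only those 5,000, since fitting everything can erase real regulation.
5. Replace every x with x − f(A), interpolating the curve.

Confirm that the plot flattens and replicate variance falls, then retest and compare lists. Hits that vanish are suspect, though not proven false.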